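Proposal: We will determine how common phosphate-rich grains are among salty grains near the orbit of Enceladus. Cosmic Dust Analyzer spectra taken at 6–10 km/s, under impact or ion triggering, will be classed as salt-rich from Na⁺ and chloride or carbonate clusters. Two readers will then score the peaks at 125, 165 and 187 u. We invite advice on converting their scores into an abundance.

Review: Eligibility is decided before either reader sees a candidate, using traits of the majority. A minority that lacks those traits can be removed wholesale, and careful scoring afterwards won't restore it. In plant genomics, excluding all short upstream sequences that sometimes fuse with the main protein similarly eliminates authentic regulators before any experiment.

The vulnerable minority here is your target. Phosphate-rich grains lack the listed clusters, and spectra triggered by Na⁺ also lack that line. Such grains appear to be excluded while chloride- and carbonate-rich ones are retained, so you would probably report little more than a third of the true share.

Please specify that subtypes will be compared only among impact-triggered spectra, and budget for keeping about 36% of the class. Report phosphate-rich spectra as a fraction of that subset, with an exact binomial interval. As the mechanism is unproven, also search the ion-triggered rejects for the three phosphate peaks, which should turn up there if it is correct.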